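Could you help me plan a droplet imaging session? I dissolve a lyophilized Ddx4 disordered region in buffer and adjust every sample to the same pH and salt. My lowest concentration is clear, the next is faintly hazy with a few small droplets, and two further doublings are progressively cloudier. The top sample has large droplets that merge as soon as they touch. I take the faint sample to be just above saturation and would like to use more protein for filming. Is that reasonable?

Yes, it is. Faint haze misleads when a sticky domain at high concentration gets trapped as tiny, nonfusing droplets. Your top sample contains large droplets that merge on contact, so that is not happening in your range. The faint sample also sits directly above a clear one, just where the boundary should be.

1. Confirm under the microscope that the clear sample has no droplets. The saturation concentration should then lie roughly between it and the hazy sample.
2. For a better value, let a cloudy sample equilibrate, spin down its droplets at the imaging temperature, and measure the protein in the supernatant.
3. Film at your top concentration. Droplet volume scales with total concentration minus saturation concentration, so this sample should offer the most encounters.
4. Use a sealed, passivated chamber, hold the temperature steady, and start each movie at the same time after mixing.

Step down only if the field is too crowded to follow individual pairs. Recheck the series if you change the buffer, construct or preparation.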